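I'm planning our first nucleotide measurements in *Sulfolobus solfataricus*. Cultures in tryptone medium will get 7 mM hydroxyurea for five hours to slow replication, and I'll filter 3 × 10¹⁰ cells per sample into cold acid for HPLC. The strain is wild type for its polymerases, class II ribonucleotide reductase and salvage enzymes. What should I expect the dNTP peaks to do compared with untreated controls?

Most people worry about detecting such small peaks, but your cell number is sufficient. What matters more is that you're slowing the consumer of the molecules you measure. Parts pile up beside a slowed assembly line unless the supplier slows too, so the two rates need separate predictions.

Your consumer is replication, and your supplier is a class of reductase that hydroxyurea seems to spare. The raw peaks may shrink anyway, because some of the filtered cells will have died and emptied. That could easily pass for enzyme inhibition.

Relative to total NTPs, I'd expect about two to three times as much dATP, dGTP and dTTP, probably from reduced incorporation. dCTP is the exception and may fall by as much as half. Treat that as a forecast to test, since the data are limited and other groups see different responses.

Integrate all four NTP peaks as well, and obtain viability and intact cell counts. If summed NTPs per intact cell match the control, use the sum as your denominator. If they differ, report each dNTP per intact cell, because rising NTPs can fake a shortage and falling NTPs a surplus.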